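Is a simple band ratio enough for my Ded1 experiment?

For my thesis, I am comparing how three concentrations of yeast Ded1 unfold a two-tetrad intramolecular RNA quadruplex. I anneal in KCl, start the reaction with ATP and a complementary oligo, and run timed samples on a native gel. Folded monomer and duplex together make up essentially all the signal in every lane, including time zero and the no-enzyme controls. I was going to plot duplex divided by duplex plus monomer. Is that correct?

Yes, that ratio suits your data. It goes wrong when some of the RNA has annealed into an intermolecular quadruplex, which normally runs above the duplex. A helicase can convert that material into product without touching the monomer, and you would then have to follow the monomer's own share of the lane. You say that monomer and duplex account for essentially everything from time zero onwards, so there is no appreciable second pool to draw on. Your denominator already is the whole lane.

Go ahead and calculate D/(D + M) from the background-corrected duplex and monomer intensities. Plot it against time for each Ded1 concentration, and fit a rising exponential wherever that describes the points. Compare the apparent rates and plateaus using independent repeats.

Put the no-enzyme curve in the same figure. A two-tetrad fold can open and be captured by the oligo unaided, so the evidence for Ded1 activity is the increase over that curve. If you later switch to another RNA, look over its full lanes again, because the amount of intermolecular material depends on sequence.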